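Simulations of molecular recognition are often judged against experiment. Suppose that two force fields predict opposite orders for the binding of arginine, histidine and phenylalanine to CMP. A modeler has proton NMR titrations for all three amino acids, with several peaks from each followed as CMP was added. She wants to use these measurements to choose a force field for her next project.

Her choice depends on the experimental order, which can reverse with the protons selected. She should first fit every proton separately, remembering that slight or nearly linear shifts often yield extreme constants. Her benchmark is then one jointly fitted Kd per amino acid, accompanied by the per-proton spread. Conflicts between large, saturating shifts require separate reporting instead. An order that fails when any one proton is omitted cannot decide between force fields. Even a stable order needs another experimental technique behind it, because joint fitting is unvalidated for amino acid–nucleotide pairs.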